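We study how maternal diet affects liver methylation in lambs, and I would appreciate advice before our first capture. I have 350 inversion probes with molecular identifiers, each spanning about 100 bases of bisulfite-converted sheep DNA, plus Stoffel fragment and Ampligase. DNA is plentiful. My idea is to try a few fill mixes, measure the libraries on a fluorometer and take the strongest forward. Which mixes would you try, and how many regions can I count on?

Most people would put dNTPs above the polymerase Km and keep the most concentrated library. Both choices can mislead you. Richer mixes can yield a smaller share of circles with inserts, for reasons that remain unsettled, and a fluorometer counts products of empty circles too.

Begin with 5–50 nM dNTPs and a 16-hour fill at 50 °C, since hotter or shorter fills tend to do worse. You will not run out: your gaps need about 2 fmol at most, and 25 µL at 5 nM supplies 125 fmol.

This advice rests on limited human work, and laboratories disagree, so verify it in sheep. Using 100 ng of DNA and 25 pM of each probe, cross 5, 50 and 500 nM with 50 and 53 °C. Sequence all six libraries, separating true inserts from empty, chimeric and unrelated reads. Of those with high insert fractions, take the one that covers the most regions.

Plan on roughly 175 usable regions before any rebalancing, and use amplicon sequencing for those you cannot afford to lose.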